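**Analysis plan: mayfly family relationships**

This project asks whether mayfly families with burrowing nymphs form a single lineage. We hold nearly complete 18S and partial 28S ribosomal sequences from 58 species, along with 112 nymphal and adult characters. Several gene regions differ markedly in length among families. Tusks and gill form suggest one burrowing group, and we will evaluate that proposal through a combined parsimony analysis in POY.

Before searching, we will establish nucleotide homology from secondary structure. Positions that align reliably in all species will enter as prealigned data, with equal costs and gaps as a fifth state. Only ambiguous regions will undergo direct optimization, each separately, and insertions in different helices will be kept apart. Leaving whole fragments free would let their alignment drift toward the tree favored by tusks and gills, masking molecular disagreement even with equal costs. We will also analyze the fixed sites alone and investigate any strong clade that disappears on combination.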